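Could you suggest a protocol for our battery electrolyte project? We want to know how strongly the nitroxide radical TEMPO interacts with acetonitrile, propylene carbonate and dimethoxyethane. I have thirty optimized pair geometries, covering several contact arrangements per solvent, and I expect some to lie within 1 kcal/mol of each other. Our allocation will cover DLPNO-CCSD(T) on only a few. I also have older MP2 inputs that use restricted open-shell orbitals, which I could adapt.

I would use HFLD, meaning Hartree–Fock plus local coupled-cluster London dispersion, with the Hartree–Fock part taken from unrestricted (UHF) calculations. Don't inherit the orbital choice from your MP2 inputs. A reference that fails in MP2 can work well here.

You will need a restricted determinant for the dispersion, but that places no obligation on the other term. UHF is the sensible default because it tends to win for hydrated aromatic radical cations and to tie on average for other radicals. For a nitroxide, I would not promise an improvement.

1. For every geometry, obtain UHF energies of the pair, TEMPO and the solvent, with ghost functions on the absent partner. Subtract both monomer energies from the pair energy.
2. Generate quasi-restricted orbitals (QROs) and run the HFLD dispersion step.
3. Add that dispersion to the UHF difference from step 1. Leave the QRO reference energies out of this sum.
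4. Use TightPNO, TCutPNO = 10⁻⁸ and an aug-cc-pVTZ/aug-cc-pVQZ extrapolation, and watch for failed localization of the virtual orbitals. Skip PNO-space extrapolation, which is unreliable for HFLD. NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) will do for screening, but its errors between arrangements can approach the gaps you want to resolve.
5. Tabulate ⟨S²⟩ for TEMPO and every pair. If the values stay near 0.75, keep UHF. If any exceeds about 0.95, work out the QRO and restricted open-shell totals as well, since heavy contamination can make UHF the worst choice. Treat that number as a rough alarm.
6. Spend your DLPNO-CCSD(T) time on a representative pair and on any for which the references disagree.
7. Apply local energy decomposition to those results. HFLD assumes that nondispersive correlation and triples roughly cancel. A large nondispersive term, as arises when correlation drives charge transfer, means that you should report the full coupled-cluster energy for that kind of contact.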